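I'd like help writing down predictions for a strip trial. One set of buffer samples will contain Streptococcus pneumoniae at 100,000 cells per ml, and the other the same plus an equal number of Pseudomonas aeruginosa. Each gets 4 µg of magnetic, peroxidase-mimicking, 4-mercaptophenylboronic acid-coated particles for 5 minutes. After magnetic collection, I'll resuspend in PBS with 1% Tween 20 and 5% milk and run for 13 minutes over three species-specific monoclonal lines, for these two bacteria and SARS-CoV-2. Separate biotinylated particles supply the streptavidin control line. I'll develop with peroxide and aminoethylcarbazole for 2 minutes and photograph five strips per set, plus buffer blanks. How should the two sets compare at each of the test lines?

Let's start with whether the two species compete for particles, since boronic acid binds surface sugars on both. If we assume roughly 200 nm particles with the density of iron oxide, 4 µg gives us about 200 million. A 1 ml sample contains 100,000 cells, or 200,000 in the mixture, so we go from about 2,000 particles per cell to 1,000. A cell has room for only around a hundred or a few hundred, and five minutes of diffusion probably delivers just a few, with mixing and magnetic collection adding more. We are therefore limited by contact time, with most particles still free. Adding Pseudomonas should barely change the labelling of each pneumococcus.

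Next we can ask whether signal could land on the wrong line. Bare particles might bind antibody glycans, but 5% milk supplies a large excess of blocking protein and sugars, Tween reduces sticking, and our blanks reveal what remains. Mixed clumps could also carry one species onto the other's line, but with particles outnumbering cells about a thousandfold, well-resuspended material should contain few of them. Each species has its own antibody line, so they don't compete for capture sites.

Finally, Pseudomonas brings catalase, which could consume our peroxide. Yet 100,000 cells amount to only roughly 100 ng of wet material, very little of it catalase, against typically millimolar or higher peroxide for just two minutes. Meaningful depletion is unlikely, particularly at the separate pneumococcal line.

We should predict a red-brown S. pneumoniae line of about the same intensity in both sets. The P. aeruginosa line should be positive only in the mixture and remain at blank level with pneumococcus alone. The SARS-CoV-2 line should stay at blank level in both, and the control line should develop on every strip. The two bacterial lines need not match each other, because their antibodies and labelling efficiencies differ.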